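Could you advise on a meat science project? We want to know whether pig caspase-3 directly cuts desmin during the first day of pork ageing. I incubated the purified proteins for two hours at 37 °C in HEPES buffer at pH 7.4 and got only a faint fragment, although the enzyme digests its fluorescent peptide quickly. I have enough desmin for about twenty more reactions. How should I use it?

Spend the first tubes on pH. Muscle acidifies after slaughter, and acidity can change how well a caspase cuts a particular protein. Your peptide shows that the enzyme is active, but it cannot show that the buffer suits desmin.

Measure your muscle's pH over that day. Adjust portions of a buffer containing 25 mM MES, 25 mM HEPES and your usual additives to cover the range, for example 7.4, 6.5, 6.0 and 5.6, at the assay temperature. At each value, incubate 2 µM desmin with and without 100 nM caspase, sampling at 0, 30 and 120 minutes. Compare the fractions cleaved side by side. The enzyme-free tubes will expose contaminating proteases.

Wherever cutting is strongest, confirm that a caspase inhibitor abolishes it. Run a known protein substrate at both extremes too, since strong acidity can disable the enzyme. Then titrate the caspase at a pH the meat actually reaches.

This pair may gain nothing from acid. Whichever way it turns out, report the pH alongside your conclusion.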